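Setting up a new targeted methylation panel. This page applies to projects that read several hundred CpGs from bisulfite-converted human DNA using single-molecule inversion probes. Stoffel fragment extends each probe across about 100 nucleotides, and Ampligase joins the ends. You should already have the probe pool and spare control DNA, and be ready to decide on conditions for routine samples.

1. Dilute dNTPs to 5–50 nM final. Choosing by Km misleads, because extra nucleotide can favor products lacking inserts.
2. Allow 16 hours near 50 °C, since haste and heat both reduce capture.
3. Confirm locally, as labs report differing outcomes. Compare 5, 50 and 500 nM at 50 and 53 °C.
4. Sequence each library, because concentration counts empty circles too. Adopt the condition combining plentiful inserts with the most targets covered.
5. Budget for losing about half the targets, because unbalanced panels capture unevenly.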